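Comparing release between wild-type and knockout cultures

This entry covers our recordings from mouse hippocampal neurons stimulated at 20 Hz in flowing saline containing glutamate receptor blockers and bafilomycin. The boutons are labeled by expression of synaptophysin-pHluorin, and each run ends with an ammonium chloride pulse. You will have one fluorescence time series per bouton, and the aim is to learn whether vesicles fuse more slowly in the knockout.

Analyze the traces directly, and leave the saline as it is.

1. Note the label in your record, because it determines whether clearance matters. FM4-64 can stay in a fused membrane until retrieval, despite perfusion, and so underreport fusion. Those experiments call for Captisol or Advasep-7 during stimulation and, since findings vary among labs, a check that FM2-10 destains no faster. Here the label is a vesicle protein that brightens when fusion neutralizes the lumen, so there is no dye to clear.
2. Subtract each bouton's resting fluorescence, because reporter already on the surface contributes to it.
3. Divide by the increase in ammonium chloride, which reveals all labeled vesicles and so corrects for differences in expression.
4. Read the rise as the cumulative fraction of vesicles that have fused at least once. Bafilomycin blocks reacidification, so retrieved vesicles remain bright.
5. Compare initial slopes and plateaus between genotypes, using independent cultures as replicates. The plateau helps you distinguish slower release from a smaller recycling pool.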